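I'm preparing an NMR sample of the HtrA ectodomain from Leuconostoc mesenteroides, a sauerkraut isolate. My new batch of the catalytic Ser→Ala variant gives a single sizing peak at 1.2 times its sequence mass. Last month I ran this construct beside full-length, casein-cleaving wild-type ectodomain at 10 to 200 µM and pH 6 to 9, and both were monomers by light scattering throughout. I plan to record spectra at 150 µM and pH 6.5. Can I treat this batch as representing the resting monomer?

Yes, go ahead. An inactive HtrA is a doubtful guide to subunit number when nobody has compared it with the active enzyme, because the alanine substitution can itself promote assembly. Your side-by-side runs already answer that question, and they span the conditions you intend to use. You need neither another wild-type preparation nor a refolding step.

Treat this as routine sample preparation.

1. Overlay the new trace on last month's and confirm that the peak positions agree. A ratio of 1.2 is ordinary for a flexible monomer, which looks larger than compact standards of equal mass.
2. Pool the center of the peak and check its purity on a gel.
3. Exchange it into your pH 6.5 buffer and concentrate it to 150 µM.
4. Reinject a small aliquot to make sure that concentrating caused no aggregation, and then collect your spectra.

In your methods, describe the soluble ectodomain as monomeric without substrate, and mention that the variant matched the wild type in oligomeric state. Keep the claim to the ectodomain, since these measurements do not address the enzyme in its membrane.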